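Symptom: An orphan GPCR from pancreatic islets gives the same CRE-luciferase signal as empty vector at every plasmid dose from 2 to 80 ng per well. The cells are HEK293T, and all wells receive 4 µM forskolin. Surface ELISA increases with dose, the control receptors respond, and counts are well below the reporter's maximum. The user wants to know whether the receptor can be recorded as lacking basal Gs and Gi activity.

Action: Record only "no net change at 4 µM" for now. A receptor driving both Gs and Gi can cancel its own signal at every dose, even with reporter headroom. Repeat the titration at 0, 5 and 50 µM forskolin, dividing each reading by identically treated empty vector at equal total DNA. Low cyclase stimulation favors seeing Gs and high stimulation favors Gi, so a reversal suggests both. Then disable each pathway. At submaximal forskolin, a rise above vector after pertussis toxin exposes Gs, while suppression in Gαs/olf knockout cells exposes Gi.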